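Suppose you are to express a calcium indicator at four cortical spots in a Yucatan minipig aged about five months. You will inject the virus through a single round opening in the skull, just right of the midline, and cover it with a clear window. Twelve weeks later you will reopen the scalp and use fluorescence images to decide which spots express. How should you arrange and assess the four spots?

Most people would first try one spot in each quadrant, then count the glowing patches.

Question 1. Why can that count mislead?

Lateral sites in these young pigs end up beneath bone after 1–3.5 months, whereas medial sites stay visible. A covered spot can look like failed expression. Observations are few, so how often and how far this happens are unknown.

Question 2. What should you do on injection day?

Place the four spots toward the midline side, away from the sagittal sinus and cortical vessels, and record each against the vessel pattern. This is a workable precaution, but no safe margin is established, so you will need that record to check each spot later.

Question 3. What should you do if a spot shows no signal at twelve weeks?

Locate it from the vessels. If it is under bone, extend the opening, resecure the window and image again. If it is already exposed, look for an opaque membrane beneath the window, remove any you find and fit a new window. Withhold the verdict of failure until you have a clear view.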